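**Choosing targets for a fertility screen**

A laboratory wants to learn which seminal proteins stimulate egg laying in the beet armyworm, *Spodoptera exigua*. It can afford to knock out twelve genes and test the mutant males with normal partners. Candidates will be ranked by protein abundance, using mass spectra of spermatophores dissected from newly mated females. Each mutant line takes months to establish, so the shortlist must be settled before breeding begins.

Dissected spermatophores carry female secretions, which could put the wrong genes on the shortlist. Rank candidates from spermatophores formed outside the female instead. Allow virgins to copulate for five minutes, gently remove the female, and leave the male in a clean container. He goes on to complete the spermatophore alone. Collect it when finished, freeze it promptly and extract with protease inhibitors. Cleavage still occurs, apparently through his own proteases, so include semi-tryptic peptides in the search. Because purity is only inferred, check candidates against natural spermatophores and virgin tracts of both sexes.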